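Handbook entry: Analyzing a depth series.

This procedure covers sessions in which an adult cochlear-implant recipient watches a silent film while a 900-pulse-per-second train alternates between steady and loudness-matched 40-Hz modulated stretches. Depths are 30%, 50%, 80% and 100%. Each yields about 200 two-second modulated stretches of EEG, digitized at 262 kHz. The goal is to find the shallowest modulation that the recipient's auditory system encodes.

1. Make the 40-Hz steady-state response the outcome. The cortical change response is usually lost below full depth despite preserved encoding, and no curve fit can recover it.
2. Reference the mastoid opposite the implant to Cz, because nearer channels stay contaminated. Interpolate unfiltered data linearly from −100 to +900 µs around every pulse onset to remove its artifact.
3. Collect five minutes each at 34, 37, 40 and 43 Hz, at full depth, because leftover artifact can mimic a response. Divide the slope of unwrapped phase lag, in degrees per hertz, by 360 to obtain seconds. Accept 30–50 ms. Near-zero delay, or phase pinned at 0° or 180°, makes the recipient unmeasurable.
4. Reject the 5% of stretches with the greatest peak-to-peak amplitude to reduce noise. Apply Hotelling's T² to the real and imaginary 40-Hz Fourier coefficients at p < 0.05, which tests for phase-locking. Confirm agreement between random halves.
5. Log the shallowest significant depth, the noise and any deeper failures. Call that depth an upper bound on encoding threshold, because weaker responses can go undetected.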